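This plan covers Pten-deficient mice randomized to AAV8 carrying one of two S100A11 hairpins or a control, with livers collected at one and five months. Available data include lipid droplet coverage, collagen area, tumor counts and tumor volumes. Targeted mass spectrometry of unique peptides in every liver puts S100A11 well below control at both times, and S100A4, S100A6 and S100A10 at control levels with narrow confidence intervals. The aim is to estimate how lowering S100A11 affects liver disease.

The primary analysis will compare each hairpin group directly with controls at five months and interpret concordant differences as effects of lowering S100A11.

That reading becomes unsafe when extended knockdown also depletes S100A10 protein, which transcript assays and short cultures can overlook. Such depletion could enlarge a fibrosis benefit and offset tumor protection. Here, S100A10 protein was quantified in the treated livers themselves, early and late, and was preserved. No S100A10-only group, rescue arm or adjustment is needed.

1. The mouse will be the unit of analysis. Fields will be scored blind and averaged within each animal, since fields from one liver are not independent.
2. Remaining S100A11 will be reported as a fraction of the control mean at each harvest, because silencing can wane.
3. Droplet coverage and collagen area will be analyzed with linear models, transformed if residuals require it. Dunnett's procedure will account for comparing two hairpins with one control.
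4. One-month histology will be secondary. Fat can take months to respond, so an early null result will not count as failure.
5. Tumor number will be analyzed by negative binomial regression. Volume will be summarized per mouse and analyzed separately, because growth can change independently of number.
6. Each estimate will carry a 95% confidence interval. Agreement between hairpins will support an on-target effect, while disagreement will prompt a review of knockdown depth and off-target activity. A nonsignificant tumor count will be described by the range of effects it leaves plausible.
7. The report will show the protein measurements beside the outcomes, so readers can verify the basis for attribution.

These conclusions will apply to this model. Findings on S100A10 and steatosis vary among laboratories, so anyone adapting the plan to another diet or vector should check that protein again and test its effect if it declines. For the present animals, the standard comparisons will proceed as specified.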